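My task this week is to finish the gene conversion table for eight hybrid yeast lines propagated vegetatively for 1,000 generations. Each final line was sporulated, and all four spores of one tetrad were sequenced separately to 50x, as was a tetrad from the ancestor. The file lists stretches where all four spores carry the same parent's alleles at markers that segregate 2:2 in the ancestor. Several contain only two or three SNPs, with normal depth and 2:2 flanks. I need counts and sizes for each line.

Do the two- and three-SNP stretches belong in the table? I would hold them back if they came from reads of the diploids alone. There, shared alignment errors can hide one allele at neighboring heterozygous sites, which is why a ten-SNP minimum is a sensible default until spores have been checked.

These calls already come from the four haploid spores of every line. Each spore has just one allele to read, and all four agree. A site that had stayed heterozygous would give 2:2, or sometimes 3:1 after meiotic conversion. The ancestral tetrad also shows that both alleles can be detected at these very markers. Imposing a ten-SNP minimum would only throw away supported tracts.

So I'll count the 4:0 stretches as usual, short ones included. For each, I'll record the retained parent, a minimum size between its outermost converted markers, and a maximum size between the flanking 2:2 markers. Then I'll total them by line, noting that conversions falling entirely between markers are invisible.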